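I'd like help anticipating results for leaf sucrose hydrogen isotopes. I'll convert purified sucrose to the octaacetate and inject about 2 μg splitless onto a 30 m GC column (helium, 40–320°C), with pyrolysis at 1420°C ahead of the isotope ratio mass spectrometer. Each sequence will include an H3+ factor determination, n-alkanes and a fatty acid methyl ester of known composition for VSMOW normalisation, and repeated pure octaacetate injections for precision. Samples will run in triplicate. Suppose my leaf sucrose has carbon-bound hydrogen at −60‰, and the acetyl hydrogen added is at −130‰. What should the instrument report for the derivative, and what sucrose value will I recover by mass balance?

Sucrose octaacetate carries 38 hydrogens, of which 14 are sucrose's carbon-bound hydrogens and 24 come from acetyl groups. The hydroxyl hydrogens are lost during derivatisation, and pyrolysis pools the rest as H₂.

Could it fractionate differently from your alkane and ester standards? That would take appreciable isotope-selective loss. Injection losses discriminate little between isotopologues of such a heavy molecule, and integrating the whole peak accounts for their slight chromatographic separation. At 1420°C, a conditioned reactor converts compounds containing only carbon, hydrogen and oxygen essentially completely, with no nitrogen or halogen to divert hydrogen into HCN or HCl. I would therefore expect any offset to be small and your normalisation to carry over.

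The instrument should report (14 × −60 + 24 × −130)/38, or about −104.2‰ against VSMOW. Mass balance then gives (38 × −104.2 + 24 × 130)/14, returning about −60‰ for the sucrose. The calculation magnifies measurement error 2.7-fold, so roughly ±2‰ on the derivative becomes ±5 to 6‰ on that value.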